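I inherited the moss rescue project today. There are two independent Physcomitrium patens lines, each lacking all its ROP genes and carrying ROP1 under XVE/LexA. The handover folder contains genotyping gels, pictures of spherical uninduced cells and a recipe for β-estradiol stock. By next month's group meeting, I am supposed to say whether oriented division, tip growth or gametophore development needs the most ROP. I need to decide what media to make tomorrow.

Everything interesting could happen under 1 nM, with stages just a doubling apart, so my habitual tenfold dilutions could miss the order. I'll give each line 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and 1 µM. I can't assume either insertion is that sensitive, so any verdict of saturation or failed rescue waits for the micromolar plate. If it adds expression or rescue, I'll fill in from 1 nM upward. Morphology will set my thresholds, because RT-qPCR may not separate the lowest treatments and expression could top out below the combined native ROP level.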